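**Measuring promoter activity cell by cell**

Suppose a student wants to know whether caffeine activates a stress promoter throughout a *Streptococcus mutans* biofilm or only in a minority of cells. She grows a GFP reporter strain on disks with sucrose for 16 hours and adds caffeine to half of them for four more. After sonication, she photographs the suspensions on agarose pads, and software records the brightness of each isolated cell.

Her sonication time must be established on the hardest biofilms to disperse. Caffeine can strengthen a biofilm within four hours, probably by inducing GbpC, a surface lectin that grips existing glucans. A time chosen using controls then leaves aggregates, and the software may discard the brightest cells with them. She should try 4, 8, 12 and 16 cycles on both groups, and use throughout the fewest that reduce the more resistant group to singles and pairs. She should also confirm that controls lose neither fluorescence nor viability.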